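A cultured cell can hold thousands of plasmid copies without detectably expressing them. When three or more plasmids are delivered together, many cells express only some, and extra DNA doesn't rescue lipid-based delivery. The reason is unknown. The general point is that exposing every cell doesn't make every cell functional, and assuming otherwise understates what the functional ones do.

**Exercise.**

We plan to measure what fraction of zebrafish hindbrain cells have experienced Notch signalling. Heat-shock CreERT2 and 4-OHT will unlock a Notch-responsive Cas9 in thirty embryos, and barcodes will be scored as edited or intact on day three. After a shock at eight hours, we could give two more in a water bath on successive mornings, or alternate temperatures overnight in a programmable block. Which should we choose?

**Solution.** Both options need a passing stimulus to enable a whole population. Members that it fails to enable remain in the denominator and pull the estimate down. Shocked but unrecombined cells are the counterpart of cells carrying silent plasmids, although no shared mechanism is implied. Their intact barcodes would wrongly suggest that they never signalled. Transfection is handled by selecting complete cells, but this system allows coverage itself to be raised.

Choose the block. Three spaced shocks appear little better than one, at around 20% edited, probably because each provides CreERT2 only briefly. After the early shock, keep embryos in 10 µM 4-OHT. At 24 hours, put each in a PCR tube with 100 µl and run 16 cycles of 25 minutes at 37°C and 45 at 28.5°C, changing the drug after the fourth. Limited evidence puts brain editing near 80%, without detectable extra deaths. Deletions become larger, which this scoring tolerates, provided that you keep short amplicons and report those that can't be mapped.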